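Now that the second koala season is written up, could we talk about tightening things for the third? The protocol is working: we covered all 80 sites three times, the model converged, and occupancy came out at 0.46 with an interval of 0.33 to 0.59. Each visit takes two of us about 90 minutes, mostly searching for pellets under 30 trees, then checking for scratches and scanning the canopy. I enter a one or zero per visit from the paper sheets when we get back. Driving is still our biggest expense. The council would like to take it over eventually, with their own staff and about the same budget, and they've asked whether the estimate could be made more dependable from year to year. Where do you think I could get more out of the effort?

I'd get more information from each visit, then move some driving from third visits to new sites. Your protocol is sound, and even perfect detection at 80 sites would only narrow the interval from about 13 points either side to 11.

The cheapest gain is to stop collapsing each visit to a one or zero. Enter pellets, scratches and sightings separately, by tree and observer, including the old sheets if they allow it. Next season, have each person search 15 trees independently, giving two replicates per trip. These share the day's conditions, so they won't fully replace a return visit.

Since sign can outlast the koala, also grade each find by fixed rules as certain (a koala seen, unmistakably fresh koala pellets) or uncertain (other pellets, scratches). With enough certain finds, you can estimate true and false detection rates for each sign type. Your sample may be thin for that, so compare it with your current model before switching.

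For the same 240 visits, you could cover 110 sites twice and revisit 20 a third time. Simulate that from your existing estimates first, using the model you intend to keep. It should help if detection per visit is above roughly 0.6 and the new sites, chosen by the same rules, fit into current driving loops. At 0.5 or below, stay with three visits. If pellets nearly always turn up within 20 trees, shorter searches might also fit another site into each day.

For the council, keep the original 80 sites and the same months, avoid surveying after heavy rain, and have their staff overlap with you for a season so a change of observer doesn't resemble a decline. Annual swings of several points will still be noise, so suggest reporting a multi-year trend.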